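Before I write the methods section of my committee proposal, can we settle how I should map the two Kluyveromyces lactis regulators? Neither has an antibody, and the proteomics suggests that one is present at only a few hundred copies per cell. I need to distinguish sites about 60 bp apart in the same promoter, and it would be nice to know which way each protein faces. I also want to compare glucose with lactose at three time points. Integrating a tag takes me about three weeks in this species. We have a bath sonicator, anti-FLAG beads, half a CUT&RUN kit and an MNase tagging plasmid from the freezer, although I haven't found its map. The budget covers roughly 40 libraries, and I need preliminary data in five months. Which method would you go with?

I'd use ChEC-seq. It needs no antibody, suits scarce proteins and can resolve sites 60 bp apart, which sonicated ChIP generally can't. Asymmetric cutting may also reveal orientation, most likely if you tag the end held closest to DNA, but propose that as exploratory.

1. Get whole-plasmid sequencing this week to check MNase, frame, marker and linker. Keep or add a 3×FLAG spacer between factor and MNase. About 33 linker residues in total is a reasonable start, since a short tether may not reach DNA.
2. Tag both genes in parallel, using 500 to 1,000 bp homology arms because K. lactis favors end joining. Build a nuclear free-MNase control with comparable expression alongside, and check growth on both sugars.
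3. Pilot in month two, starting from S. cerevisiae conditions of 0.1% digitonin, then 2 mM calcium at 30°C. Sample from 30 seconds to 10 minutes and choose the earliest time giving motif-centered signal. Late peaks with poor motifs need independent validation, as they may be stray cuts near a real site. The scarce factor may work without a visible smear.
4. Collect in month three, leaving time for analysis and one rebuild. Two factors, two sugars and three time points in duplicate take 24 libraries. Free MNase in duplicate for each sugar takes four, leaving 12 for pilots and repeats.

Harvest quickly, since sugar-responsive regulators can relocate during washes.

Name anti-FLAG ChIP-exo as the fallback, since it keeps the resolution and uses the same strains and beads, although the scarce factor may struggle. I'd skip CUT&RUN, which adds spheroplasting to a time-sensitive experiment.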